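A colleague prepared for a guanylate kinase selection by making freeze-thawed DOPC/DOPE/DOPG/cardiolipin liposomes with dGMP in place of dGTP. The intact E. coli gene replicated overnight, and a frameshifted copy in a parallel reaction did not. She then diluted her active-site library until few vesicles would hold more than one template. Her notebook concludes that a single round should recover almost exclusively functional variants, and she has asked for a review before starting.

She should first combine separately made intact-gene and frameshift liposomes, using a membrane with 30 mol% cholesterol alongside her present one. Dilution separates genes, but guanine nucleotides may still reach neighboring vesicles, charged as they are. Her negative control had no producers nearby, so it could not expose this.

The new membrane should be DOPC/DOPE/DOPG/cardiolipin/cholesterol at 35/25.2/8.4/1.4/30 mol%. She should pool the populations equally after their final thaw, keep unpooled controls, and incubate replicates with external DNase. Specific qPCR gives each gene's gain as E^(Ct_start − Ct_end), with E the per-cycle factor. Extra frameshift replication in the pool signals cross-feeding. The better membrane gives the higher ratio of intact to frameshift gain while leaving enough DNA to recover.

Cholesterol might roughly double that ratio, although support for this is narrow and the best percentage is unknown. Some feeding will probably persist, so one round is optimistic. She should verify enrichment with premixed DNA, reduce loading if it falls, and budget for several rounds.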